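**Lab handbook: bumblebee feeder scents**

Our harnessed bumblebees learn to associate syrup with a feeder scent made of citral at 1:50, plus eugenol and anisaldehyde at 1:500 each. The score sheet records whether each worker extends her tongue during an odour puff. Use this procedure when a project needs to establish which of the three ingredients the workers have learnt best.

A worker scores "yes" whenever odour and memory together suffice to trigger extension. At training strength, even poorly learnt ingredients can manage this.

1. Prepare every ingredient at 1:5000, tenfold below our weakest training concentration, so weaker memories can drop out.
2. Verify learning and discrimination at that dilution in separate workers, to exclude detection failures.
3. Present these samples first, unrewarded, and compare response proportions with the blend's, because stronger samples may all look alike.
4. Adjust the dilution if everything or nothing elicits extension, since this starting point rests on limited honeybee evidence.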